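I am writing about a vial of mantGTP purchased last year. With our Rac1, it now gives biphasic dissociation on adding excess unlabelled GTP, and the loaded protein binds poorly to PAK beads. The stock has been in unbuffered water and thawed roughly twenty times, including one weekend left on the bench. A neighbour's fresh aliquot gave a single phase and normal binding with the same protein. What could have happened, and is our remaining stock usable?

Your mantGTP has most likely partly hydrolysed to mantGDP, and I would replace it. Unbuffered nucleotide solutions can be acidic, which promotes hydrolysis, and the warm weekend and repeated thawing gave ample opportunity for chemical or microbial breakdown.

Rac1 would then load with both nucleotides. Their different dissociation rates explain the two phases, while the GDP-bound fraction binds PAK poorly. The normal results with your neighbour's aliquot effectively clear your protein and protocol.

If you want confirmation, run the old stock on ion-pair C18 or anion exchange HPLC alongside fresh mantGTP and mantGDP. Use both standards, because the two mant isomers can give paired peaks even in good material. Absorbance or fluorescence alone will not reveal hydrolysis, since the fluorophore survives. Repurification by anion exchange is possible, but only worthwhile for a large amount.

Keep the replacement in 10 to 20 mM HEPES at about pH 7.5, in single-use aliquots protected from light at −80 °C. Rac1 hydrolyses GTP fairly quickly itself, so load it just before use and keep it cold, or choose mantGppNHp for longer experiments. Repeat any important measurements made with the old vial, particularly those since its weekend on the bench.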